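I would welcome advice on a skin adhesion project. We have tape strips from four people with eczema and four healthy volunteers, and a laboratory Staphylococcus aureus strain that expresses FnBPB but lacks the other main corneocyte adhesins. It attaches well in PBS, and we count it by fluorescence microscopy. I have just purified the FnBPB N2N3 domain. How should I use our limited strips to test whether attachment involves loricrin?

Most people would first coat the corneocytes with that FnBPB domain and look for lower counts. However, FnBPB also promotes bacterial aggregation. The bound domain may cover loricrin while linking to FnBPB on the bacteria, so you can get clumps and no apparent inhibition. Working in PBS without zinc does not reliably prevent this.

1. Make ClfB N2N3 your main blocker. This choice matters most, because it lets you cover loricrin without laying down more FnBPB.
2. Divide each donor's material among ClfB, FnBPB, the nonbinding ClfA domain and buffer.
3. Keep your present strain, since redundant adhesins could conceal blocking, and include its FnBPB-negative counterpart for background.
4. Apply each protein at 6 µM for 40 minutes at room temperature. Wash, then add bacteria for one hour at 37 °C.
5. Code the slides and count at least ten corneocytes per condition, from at least three donors in each group. Record the fraction of bacteria in clumps as well.
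6. Calculate each donor's relative adherence as 100 × treated mean / buffer mean.

Read the two measurements together. A fall with ClfB but not ClfA supports shared ligands. An unchanged total with new clumps suggests bridging and leaves loricrin in contention. If neither totals nor clumping change, confirm that the blocker is active and titrate it.

The evidence behind this advice is narrow, and bridging has not been proved. You can test it without spending strips by immobilising the FnBPB domain and asking whether it captures your expressing strain but not the negative one.

Finally, ClfB binds more than one skin protein, so inhibition cannot single out loricrin. Eczema corneocytes also expose additional corneodesmosin and may respond differently. Pilot the comparison on a little patient material before committing the rest.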